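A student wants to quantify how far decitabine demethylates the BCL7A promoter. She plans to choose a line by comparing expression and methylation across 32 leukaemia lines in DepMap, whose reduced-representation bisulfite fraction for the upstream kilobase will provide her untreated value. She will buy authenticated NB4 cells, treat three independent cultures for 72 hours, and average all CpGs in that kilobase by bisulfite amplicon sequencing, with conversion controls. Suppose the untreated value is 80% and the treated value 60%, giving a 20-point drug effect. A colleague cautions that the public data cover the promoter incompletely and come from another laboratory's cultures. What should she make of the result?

The subtraction is valid only if 80% is what her own untreated cells would give in her own assay. Reduced-representation sequencing samples CpGs on selected restriction fragments, whereas her amplicons average every CpG in the kilobase. Methylation can vary sharply across a promoter, so these averages could differ by tens of points in the same DNA. Separate NB4 stocks can also drift in methylation, which authentication does not detect.

These differences are harmless enough when choosing a cell line, but here they enter directly into the drug effect and could be as large as it is. If her true baseline is 62%, decitabine did almost nothing, and if it is 95%, the fall was 35 points. Neither replicating the treated cultures nor checking conversion distinguishes these cases.

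The colleague is right, and she cannot report a 20-point effect. She knows only that her treated cells are 60% methylated. She should grow three vehicle-treated cultures alongside decitabine-treated ones from the same stock, sequence the same amplicons, and calculate the difference from those.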